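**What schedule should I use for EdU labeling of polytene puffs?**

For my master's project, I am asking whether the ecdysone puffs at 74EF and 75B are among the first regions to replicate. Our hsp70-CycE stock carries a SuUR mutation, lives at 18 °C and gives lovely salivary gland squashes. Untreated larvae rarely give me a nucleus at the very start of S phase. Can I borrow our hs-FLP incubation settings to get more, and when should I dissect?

If those settings say 37 °C, change them. Use **35 °C for 30 minutes**. Both temperatures trigger replication, but after the hotter treatment nuclei trickle in over a couple of hours, so you cannot tell which regions fired first. The suspected culprit, still unproven, is that cells restart transcription at different rates. With the milder pulse, they enter within about 20 minutes of one another.

Pick larvae that will soon pupate, because few of their nuclei are still replicating unprompted. Rest them at room temperature after heating. Dissecting at 70 minutes catches the front-runners, while 90 minutes should catch practically everything. Put the glands in 4 µM EdU in PBS for 7–10 minutes, then directly into fixative.

Your genotype and rearing temperature suit these timings, but confirm them with ten-minute steps from 60 to 100 minutes and similarly staged untreated larvae. Take the earliest sample dominated by dim nuclei with a few dozen bright sites and blank compact bands. Keep those rare natural early nuclei too, since they let you check that both puffs behave the same without induction.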